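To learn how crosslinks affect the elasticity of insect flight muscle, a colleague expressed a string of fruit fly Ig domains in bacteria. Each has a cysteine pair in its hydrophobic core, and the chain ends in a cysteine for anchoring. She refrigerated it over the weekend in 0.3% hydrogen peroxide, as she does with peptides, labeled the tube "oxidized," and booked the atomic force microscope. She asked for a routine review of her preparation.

The label is probably wrong. Peroxide readily oxidizes exposed peptide thiols, but pairs inside a fold can remain largely untouched after a weekend. She should repeat the treatment overnight with 1 mM CuCl₂ alongside the 0.3% peroxide, without chelators or reductants, moving to room temperature if cold conversion is poor. Next, 30–60 minutes in ice-cold 20 mM TCEP will reopen the anchor while leaving core bonds intact. Gel filtration removes the reagents. The recipe comes from titin, so she should verify shortened unfolding steps against untreated fly protein.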